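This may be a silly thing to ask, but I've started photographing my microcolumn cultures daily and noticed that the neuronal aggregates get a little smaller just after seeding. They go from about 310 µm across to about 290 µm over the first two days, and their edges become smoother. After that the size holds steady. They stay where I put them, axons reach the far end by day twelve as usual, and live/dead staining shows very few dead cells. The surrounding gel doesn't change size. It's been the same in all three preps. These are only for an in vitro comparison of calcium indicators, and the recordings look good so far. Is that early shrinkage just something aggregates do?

Yes, that's normal compaction. Freshly made aggregates are fairly loosely packed, and over the first day or two the cells strengthen their contacts and pull closer together. That makes the cluster slightly smaller and smooths its outline, just as you're seeing.

Going from 310 to 290 µm is about 6% in diameter, or roughly 18% in volume, which tighter packing can easily account for. With a stable size afterwards, very few dead cells and axons crossing on schedule in all three preps, there's nothing here to fix. It has probably always happened, and the daily photographs have simply made it visible.

Carry on with the indicator comparison as planned. If you report aggregate diameter, measure it at the same age in every prep, from day three onwards, so that you're quoting the settled size.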